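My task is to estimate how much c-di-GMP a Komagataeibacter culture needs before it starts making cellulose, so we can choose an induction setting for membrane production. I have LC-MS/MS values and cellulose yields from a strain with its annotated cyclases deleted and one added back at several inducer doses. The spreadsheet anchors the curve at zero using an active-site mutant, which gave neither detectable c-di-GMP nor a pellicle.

That anchor may not represent our starting strain. An inactive cyclase can suppress a roughly wild-type pool until it is undetectable. Our host might already exceed the cellulose threshold without any added enzyme, which would change my recommendation entirely.

Before fitting, I will measure c-di-GMP and cellulose in the deletion strain with empty vector, active cyclase and mutant, plus wild type with empty vector. Inducer, antibiotics and growth phase must match. At each dose, active minus empty vector gives the benefit of expression, while mutant minus empty vector exposes effects needing no catalysis.

I will fit yield against total measured c-di-GMP, starting from the empty-vector point. The mutant stays separate, plotted as an upper bound. If empty vector already makes cellulose, this series cannot locate the onset.

A leftover pool could come from a pseudogene whose catalytic domain survives past an early stop. I would express candidates, then delete the positives. Reports on both effects are limited and inconsistent, so I will let these measurements decide for our strain.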